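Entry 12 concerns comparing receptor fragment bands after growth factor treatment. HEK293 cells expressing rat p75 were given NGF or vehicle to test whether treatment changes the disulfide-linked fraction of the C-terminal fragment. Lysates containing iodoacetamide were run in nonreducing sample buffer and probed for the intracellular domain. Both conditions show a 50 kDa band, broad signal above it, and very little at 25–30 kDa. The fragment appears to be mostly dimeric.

Rerun the samples before accepting that reading. Reductant-free p75-CTF can smear and lose monomer, probably into aggregates, even with iodoacetamide present. Prepare every sample in SDS buffer containing 1% β-mercaptoethanol, with identical heating and time in buffer. This clears the smear while retaining the transmembrane Cys257 dimer, which standard 5% buffer may reduce. The value comes from one laboratory, so check one lysate at 0%, 1% and 5%, separated by empty lanes. Go lower if the dimer vanishes and slightly higher if smearing remains.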